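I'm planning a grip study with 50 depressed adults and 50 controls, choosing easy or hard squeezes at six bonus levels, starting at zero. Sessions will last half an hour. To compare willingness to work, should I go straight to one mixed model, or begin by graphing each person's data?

Begin with the graphs. A single group estimate combines people who may respond differently, and those who don't respond water down those who do. Plasmid editing is understated in whole zebrafish embryos, probably because unedited copies outside the nuclei are counted too.

Your equivalent is the participant who always picks hard. These people can be around three times commoner among patients, so you could report extra willingness at low bonuses and miss a deficit at high ones. Normally distributed random effects may describe them poorly.

The evidence varies across labs, so use your graphs to count them in each group. Decide now which analysis is primary, run your model with and without them, and give both sets of contrasts, with confidence intervals, at every bonus.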